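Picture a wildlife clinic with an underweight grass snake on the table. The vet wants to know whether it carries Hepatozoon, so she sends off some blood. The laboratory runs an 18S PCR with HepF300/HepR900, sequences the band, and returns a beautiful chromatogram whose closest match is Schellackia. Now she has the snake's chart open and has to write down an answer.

She should write, "Schellackia present, Hepatozoon unknown." Yes, those are Hepatozoon primers. But offer them both parasites and they preferentially copy Schellackia, so a doubly infected snake can give you that same beautiful chromatogram. We have only a little evidence on this, and you can check it by mixing known templates.

To get her answer, she orders hemogregarine-specific PCR or melt-curve qPCR. Finding gamonts on a smear would also establish a hemogregarine, though finding none leaves the question open. She writes "not detected" only if that second molecular test is negative.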